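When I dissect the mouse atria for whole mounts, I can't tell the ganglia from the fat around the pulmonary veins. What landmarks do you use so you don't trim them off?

Use the veins and the atrial wall as your landmarks, and leave the fat around them on until after staining. Unstained mouse ganglia are hard for anyone to distinguish from fat. Most lie in the epicardium of the dorsal left atrium, in a rough ring where the pulmonary veins enter.

1. Perfuse with PBS and remove the heart with the lungs attached. Pin it dorsal side up in a Sylgard dish under cold PBS, then lift away the esophagus and trachea.
2. Follow the pulmonary veins from the lungs to the atrium. Cut them near the lungs, leaving stumps of at least 1 to 2 mm.
3. Find the right cranial vena cava, the caudal vena cava and the left cranial vena cava, which curves around the left atrium into the coronary sinus. Treat everything between these vessels as off limits for trimming.
4. Take particular care at the interatrial groove, between the right pulmonary veins and the right cranial cava, and between the left pulmonary vein and the left cranial cava. The large clusters usually sit in these areas.
5. Remove the ventricles just below the atrioventricular groove. Take off the aorta and pulmonary arteries with small snips, since pulling can strip the neighboring epicardium and its ganglia.

Low, oblique light against a black background helps. Fat looks like glistening round droplets and tends to float, while ganglia are flatter, grayish and translucent, with fine nerves running into them.

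To learn the map, stain one or two barely trimmed preparations for PGP9.5 and compare them with photographs taken before staining. Acetylcholinesterase histochemistry also shows the plexus under an ordinary dissecting scope, and a ChAT reporter mouse lets you trim under fluorescence. If the remaining fat spoils your imaging, clear the tissue rather than cutting closer.

For the first few hearts, stain the trimmings in a separate well. That will show whether you are losing ganglia.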